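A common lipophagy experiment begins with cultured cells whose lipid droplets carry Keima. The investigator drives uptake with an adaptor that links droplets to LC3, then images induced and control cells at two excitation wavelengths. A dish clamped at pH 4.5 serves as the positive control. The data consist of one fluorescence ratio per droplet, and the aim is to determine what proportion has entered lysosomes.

The cargo here is bulk lipid, which can weaken acidification of the lysosome receiving it. Keima is about 99% in its acidic form at pH 4.5, but only half at pH 6.5. A strict cutoff can therefore miss the most droplets where induction is strongest. The clamped dish cannot reveal this, because its pH is imposed.

Measure sensitivity in the loaded lysosomes themselves. In every condition, identify lipid-stained droplets surrounded by tagged LAMP1 in three dimensions, regardless of LysoTracker staining. Set one I560/I440 cutoff at the 99th percentile of neutralized droplets. Record the proportions exceeding it among enclosed droplets (s), free droplets (b) and all droplets (p). The lysosomal fraction is (p − b)/(s − b). When s is close to b, count enclosure directly.

Loaded lysosomes may also discharge their contents. Assay surface LAMP1, together with cellular and secreted triglyceride after about six serum-free hours. If export occurs, images show only current residence.

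Evidence comes largely from synthetic tethering in cell lines. If s proves consistently high, ordinary thresholding suffices.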